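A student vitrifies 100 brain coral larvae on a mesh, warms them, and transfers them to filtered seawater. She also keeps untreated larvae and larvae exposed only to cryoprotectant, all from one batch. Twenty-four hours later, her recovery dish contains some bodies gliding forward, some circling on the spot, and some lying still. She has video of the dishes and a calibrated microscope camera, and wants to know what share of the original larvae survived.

**Which bodies should she count, and why might that count mislead?**

She should count only forward swimmers shaped like the controls. Even these may not be separate survivors, because vitrified larvae can apparently break into smaller pieces that swim normally. A total under 100 can reflect deaths and splitting together.

**How can she check whether the swimmers are whole?**

She should photograph an unbiased sample, up to about 100 per group, in shallow wells with a flat meniscus. Ellipses fitted to the outlines give V = (4/3)πb²c, where b is the longer semiaxis and c the shorter. A histogram and median far below those of both controls suggest fragmentation. Measurement is essential, because one third of a larva can still be about 70% of normal length. Evidence across species is sparse, so her own controls must guide her.

**What should she report?**

She should give qualifying swimmers as a percentage of those loaded, plus their median volume divided by the untreated median. If volumes match, the percentage reasonably estimates survival. If they have fallen, it is swimmer yield, an upper bound on whole-larva survival.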